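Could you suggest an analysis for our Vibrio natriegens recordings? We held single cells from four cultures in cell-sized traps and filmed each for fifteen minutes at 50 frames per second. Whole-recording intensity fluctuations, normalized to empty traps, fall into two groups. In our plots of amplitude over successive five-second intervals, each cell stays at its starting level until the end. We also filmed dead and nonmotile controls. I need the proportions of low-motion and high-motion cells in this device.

Your whole-recording scores will do the job. They mislead when trapped cells alternate between vigorous motion and slow spells, because a temporary lull then gets counted as a kind of cell. Your plots show each cell holding one level for fifteen minutes, so one number represents it fairly.

I would proceed as follows.

1. Keep one score per cell, the standard deviation of its full intensity trace divided by that of an empty trap.

2. Fit two Gaussians and inspect the fit against the histogram. Their weights are your low-motion and high-motion proportions.

3. Overlay the controls, provided they were measured under the same flow. State how many low-motion cells are indistinguishable from nonmotile ones, and keep them in the denominator.

4. Resample cultures, then cells within them, and refit to obtain intervals. Show the four culture estimates too.

Give the trap dimensions and recording length with the result. Describe it as motion under confinement, since these amplitudes are not calibrated swimming speeds.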